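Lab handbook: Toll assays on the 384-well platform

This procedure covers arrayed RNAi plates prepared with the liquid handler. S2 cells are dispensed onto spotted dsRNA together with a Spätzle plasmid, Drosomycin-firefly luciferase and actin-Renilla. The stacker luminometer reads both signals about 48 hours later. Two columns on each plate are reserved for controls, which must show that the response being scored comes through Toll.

Use MyD88 as the blocking control and Imd or Kenny as the control that should stay bright. Relish cannot fill the latter role, because this promoter can need both Relish and Dorsal to respond to Spätzle in S2 cells.

1. Run a pilot plate for each cell stock, since experience elsewhere is mixed. Expect MyD88, Dorsal and Relish dsRNAs to remove most induction, and Dif, PGRP-LC, Imd, Tab2 and Kenny dsRNAs to leave most of it.
2. Include GFP dsRNA with and without Spätzle, because these wells define full induction and its complete loss.
3. Divide firefly by Renilla to obtain R, which corrects for transfection differences. Report 100 × R(knockdown) / R(induced GFP), and set plate limits from the pilot.
4. Test the Imd-side dsRNAs on an Attacin A reporter given heat-killed E. coli for four hours. Their lack of effect on Drosomycin is informative only if they work here.
5. Flag plates with dim Imd or Kenny wells, as these may indicate unintended Imd stimulation. Never fail a plate on dim Relish wells alone.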